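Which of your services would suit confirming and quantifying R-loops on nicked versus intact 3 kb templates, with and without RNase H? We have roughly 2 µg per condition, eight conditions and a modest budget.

I'm an AI assistant and don't offer laboratory services, but on your budget I'd run an agarose mobility shift assay and an S9.6 antibody dot blot yourself, then outsource only the decisive samples.

For the gel, run about 200 ng per condition on 1% agarose and stain afterwards. A shifted band that disappears with RNase H estimates the fraction carrying R-loops. For the blot, spot duplicate dilutions of roughly 100, 50 and 25 ng to compare relative hybrid levels. S9.6 also binds double-stranded RNA, so count only RNase H-sensitive signal. Together these leave over 1 µg per condition.

If you pay for one service, ask a university core about atomic force microscopy. It suits 3 kb templates, needs only nanograms per deposition, and gives R-loop frequency and approximate position. Aim for 100 to 200 molecules per condition, starting with nicked and intact templates with and without RNase H. Ask whether the quote includes image analysis. With a nontemplate nick, forks or blobs may survive RNase H because the displaced strand can fold on itself instead of reannealing. Check for loss of S9.6 signal before concluding that digestion failed.

Choose nondenaturing bisulfite footprinting with long-read sequencing instead if you need boundaries and lengths. Barcoding lets all eight share a run, but a nicked strand will not amplify across the break unless it is sealed.

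If your templates are circular, relax the intact control, since nicking also removes the supercoiling that favors R-loops.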